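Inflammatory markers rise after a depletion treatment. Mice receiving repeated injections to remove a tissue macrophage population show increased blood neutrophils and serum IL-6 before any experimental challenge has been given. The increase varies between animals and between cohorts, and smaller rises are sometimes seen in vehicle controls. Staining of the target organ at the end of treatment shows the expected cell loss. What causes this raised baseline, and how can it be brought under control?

The likeliest cause is the depletion itself, with injection stress or contamination adding to it. Killing macrophages releases inflammatory material while removing the cells that clear debris and ageing neutrophils. The smaller rises with vehicle point to handling, needle injury or endotoxin, while occasional very high values suggest infection or gut puncture.

To separate these, compare untouched, vehicle, reagent control and depleted mice, about five each. The reagent control would be empty liposomes, isotype antibody or toxin in receptor-negative littermates. Take small blood samples before treatment and one, three and seven days after the last dose, at the same time of day. A transient rise confined to depleted mice suggests cell death, whereas a persistent one suggests macrophage absence or infection. Rises in injected controls implicate the preparation or procedure. Culture blood or liver from outliers.

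Use the fewest injections that maintain depletion, single-use endotoxin-tested aliquots and a fresh needle per mouse. Habituate animals to handling for a week, and balance groups across cages. Then challenge once markers settle, often after two to four days, confirming that the macrophages are still absent.

If inflammation lasts as long as the depletion, include a depleted, unchallenged group in every experiment and confirm the main finding by another method, such as CSF1R blockade. Avoid anti-inflammatory cover, which would alter the challenge response.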